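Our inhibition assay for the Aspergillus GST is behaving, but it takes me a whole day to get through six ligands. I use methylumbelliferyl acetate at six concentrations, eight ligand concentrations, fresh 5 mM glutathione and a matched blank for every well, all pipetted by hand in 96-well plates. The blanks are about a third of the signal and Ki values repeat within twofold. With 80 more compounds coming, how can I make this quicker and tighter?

Stop running the full grid on every compound. Screen all 80 at one substrate concentration, titrate the hits, and save the grid for the few whose mechanism matters.

First spend an afternoon on the blank, much of which is probably glutathione attacking the ester directly. Compare 0, 0.25, 0.5, 1, 2 and 5 mM glutathione with and without enzyme, and take the lowest that keeps most of the enzymatic rate, often around 1 mM. The zero matters if yours is a fungal class A enzyme, since these can cleave this ester without glutathione, letting you drop that part of the blank altogether. That reaction is slow, so try 2 µM enzyme for an hour, and switch only if it gives a cleaner signal and your Ki values are well above the enzyme concentration. If you're at pH 8, try 7 too, and add more enzyme if rates stay linear. Recheck Km and rerun two known ligands afterwards, because apparent Ki can shift with conditions.

Then screen in duplicate at 10 and 100 µM, with ester near its Km and constant DMSO. That is about five plates, each with uninhibited controls, enzyme-free blanks and a reference inhibitor. The chemical blank should depend little on most ligands, so use four to eight shared blanks per plate and one per compound at its top concentration. Spike that well with methylumbelliferone after the run to catch quenching, and keep matched blanks only for compounds that interfere.

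Give the hits eight threefold dilutions in duplicate, which fits five compounds per plate with controls. Fit IC50 values and convert with Ki = IC50/(1 + [S]/Km). At Km that is half the IC50, but only for competitive inhibition, so report IC50 until a full grid confirms the mechanism.

For tighter numbers, make dilutions once in a master plate, transfer with a multichannel, and dispense enzyme and any glutathione as one mix. Equilibrate to temperature, start with ester, and fit slopes over the first 10% of conversion or less. Adding 0.01% Triton X-100 reduces sticking and aggregation artefacts, provided the enzyme tolerates it.

Twofold repeatability is already adequate for ranking, so I'd expect the main gain to be time, with the whole set taking about a week.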